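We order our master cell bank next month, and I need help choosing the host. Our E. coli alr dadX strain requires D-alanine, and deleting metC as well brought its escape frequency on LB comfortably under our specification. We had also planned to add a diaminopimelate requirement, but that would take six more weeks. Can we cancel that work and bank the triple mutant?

Compare both strains again on osmoprotective plates before cancelling anything. LB can miss weak-walled escapees, probably because they burst, so the metC advantage may shrink or vanish when they survive.

Spread the same washed, independent cultures on LB and on brain-heart infusion agar with 100 g/L sucrose and 5 mM magnesium sulfate. Let counts level off, confirm colonies on their own selective medium, and divide by viable cells plated.

Bank the triple mutant if its higher frequency, allowing for uncertainty, meets your specification. Otherwise, add the diaminopimelate requirement and retest on both media.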